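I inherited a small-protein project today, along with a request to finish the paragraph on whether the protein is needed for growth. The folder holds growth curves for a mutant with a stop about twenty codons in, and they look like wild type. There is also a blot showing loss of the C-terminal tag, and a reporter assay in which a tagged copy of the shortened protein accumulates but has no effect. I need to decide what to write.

A quick "dispensable" from me could dismiss a protein whose first twenty residues are still doing its job. The blank lane says nothing about a peptide that ends before the tag. The inactive fusion is a different molecule, since a nine-residue tag adds nearly half again to its length and could spoil folding, binding or localization. Its band proves only accumulation, and moving the tag would leave me with the same doubt.

So I need the exact mutant allele, untagged, beside one that makes no peptide. I will look for downstream in-frame starts, remove any, and put a stop at codon 2, otherwise preserving the transcript. Then I will assay both alongside wild type and empty vector, and compute (null − mutant)/(null − wild type) from normalized signals. Around zero supports lost activity, and around one means it survives. The precedent for survival is slim, so I should not assume either answer.

I also need growth curves for the null. Normal growth would justify "dispensable under these conditions." A defect would call for rescue with the untagged fragment. Today's paragraph has to say "unresolved."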